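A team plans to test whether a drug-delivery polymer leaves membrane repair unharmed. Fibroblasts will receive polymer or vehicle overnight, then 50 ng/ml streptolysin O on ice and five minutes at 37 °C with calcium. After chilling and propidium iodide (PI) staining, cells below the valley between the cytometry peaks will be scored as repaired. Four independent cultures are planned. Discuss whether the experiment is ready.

Model answer: The design sorts cells with one boundary suited to extreme cases, and never examines those that fall short. Errors from such a rule land on one class, the real cases without the expected appearance. Purity cutoffs for root DNA do this, rejecting extracts with poor absorbance ratios that a trial PCR would show to be usable.

Here the class at risk is cells that reseal incompletely. They can admit a little PI, probably through a few remaining pores, and stay below the valley. Repair would be overestimated, and a harmful polymer might be declared safe. Evidence from different laboratories is mixed, so the team should test for this before relying on the design.

They should gate at the 99th percentile of the no-toxin peak, excluding dead cells and checking whether polymer alters that baseline. Because one mild dose and five minutes may conceal slow repair, they should also compare 50–300 ng/ml at one to two minutes, with calcium-free controls for equal wounding. At each dose they should overlay histograms and report intermediate cells, bright cells and any rise in the dim peak's median.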